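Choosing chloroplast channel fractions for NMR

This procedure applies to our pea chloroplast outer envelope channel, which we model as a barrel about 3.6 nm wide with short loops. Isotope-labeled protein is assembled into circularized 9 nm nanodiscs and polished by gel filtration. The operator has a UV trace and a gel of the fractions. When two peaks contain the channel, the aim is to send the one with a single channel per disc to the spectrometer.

Most people would take the later peak, expecting fewer channels to make a smaller particle. Here that risks collecting doubles, because a second barrel replaces lipid inside a belt of fixed length.

1. Check the available width. Subtracting 2 nm leaves a 7 nm bilayer, so two barrels totaling 7.2 nm would force it oval.

2. Estimate the lipid count as 2(A − nP)/0.6 for n barrels. With an inner area A of 38 nm² and a pore-inclusive footprint P of 10 nm², the second barrel removes at least a third.

3. Treat the earlier peak as the candidate single, since it should retain a wider lipid patch. Save both, as this order is unproven for our channel.

4. Count barrels by cryo-EM before booking NMR time. Cross-check by doubling the channel-to-scaffold molar ratio from a calibrated gel.

5. Do not infer occupancy from standards with smaller scaffolds, because their singles can co-elute with our doubles.

6. Measure the chosen discs, because shrunken, lipid-poor discs may alter the conformation you want to study.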